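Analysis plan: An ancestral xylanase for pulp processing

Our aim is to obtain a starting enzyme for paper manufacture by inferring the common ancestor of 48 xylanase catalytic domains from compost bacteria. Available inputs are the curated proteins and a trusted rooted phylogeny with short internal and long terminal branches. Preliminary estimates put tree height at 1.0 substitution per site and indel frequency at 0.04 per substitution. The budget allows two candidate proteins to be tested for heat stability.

In deep, indel-rich families, reconstruction tolerates wrongly merged columns better than wrongly split ones, probably because additional columns become residues the ancestor never had. Aligner choice is therefore our main decision.

The first candidate will come from MAFFT L-INS-i (`--localpair --maxiterate 1000`), which we expect to outperform phylogeny-aware aligners at the root. The second will come from PRANK guided by our phylogeny. We will not extend that guidance to PAGAN or Clustal Omega, where a correct tree can harm the root despite benefiting other nodes.

Both candidates will be inferred on the trusted phylogeny by marginal reconstruction with likelihood-based indel inference, without trimming. Conflicting positions will be reported as uncertain, and excessive length relative to extant domains will count against a candidate.

Because these preferences derive from simplified simulations, we will resolve a close choice by simulating on our phylogeny at plausible indel rates. Each pipeline's root will be aligned to the known root and scored as 1 − (extra residues + missing residues + mismatches) / pairwise alignment length, without averaging across nodes.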